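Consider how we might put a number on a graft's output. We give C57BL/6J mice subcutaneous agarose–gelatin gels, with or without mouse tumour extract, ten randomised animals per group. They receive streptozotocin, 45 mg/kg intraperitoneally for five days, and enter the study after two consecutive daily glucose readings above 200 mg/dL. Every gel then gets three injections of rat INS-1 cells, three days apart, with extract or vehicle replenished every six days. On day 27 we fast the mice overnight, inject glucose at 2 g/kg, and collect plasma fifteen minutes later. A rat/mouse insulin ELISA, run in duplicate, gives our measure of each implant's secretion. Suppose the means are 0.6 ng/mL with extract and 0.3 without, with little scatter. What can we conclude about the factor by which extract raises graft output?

A rat/mouse insulin ELISA detects insulin from both species, so we measure graft and pancreas together. Repeated low-dose streptozotocin leaves some beta cells alive, and a mouse can exceed 200 mg/dL glucose while still making insulin. Its contribution could be roughly a few tenths of a ng/mL, comparable to our whole control reading.

If the pancreas supplies 0.1 ng/mL in both groups, the grafts supply 0.5 and 0.2, a 2.5-fold increase. If it supplies 0.2, the increase is fourfold, and at 0.3 the control grafts supply nothing. Nor can we assume equal backgrounds, since a working graft lowers glucose and may help the pancreas recover. Tight replicates cannot distinguish these possibilities.

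We can conclude that extract doubles total plasma insulin at fifteen minutes, but we cannot give a factor for graft output. For that, we need a validated assay that distinguishes rat from mouse C-peptide, or an estimate of each host's contribution from repeating the challenge shortly after removing its implant.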